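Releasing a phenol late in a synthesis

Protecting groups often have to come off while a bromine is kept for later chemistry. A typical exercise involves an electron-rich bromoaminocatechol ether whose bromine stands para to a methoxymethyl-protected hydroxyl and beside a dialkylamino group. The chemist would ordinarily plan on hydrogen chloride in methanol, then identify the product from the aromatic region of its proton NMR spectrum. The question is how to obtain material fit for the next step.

Aromatic splitting reveals how ring protons are arranged, but it does not distinguish a bromide from the corresponding chloride. This matters because methanolic hydrogen chloride exchanges some of this ether's bromine for chlorine, and replaces some with hydrogen. The expected pattern can therefore conceal a mixture.

Hydrogen bromide is the correct acid for this substrate. Prepare a roughly 0.1 M methanol solution, bring it to −60 °C and introduce 4 equivalents of acetyl bromide gradually. Allow 30 minutes in the cold and 12 hours at ambient temperature, then isolate the hydrobromide by vacuum evaporation.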